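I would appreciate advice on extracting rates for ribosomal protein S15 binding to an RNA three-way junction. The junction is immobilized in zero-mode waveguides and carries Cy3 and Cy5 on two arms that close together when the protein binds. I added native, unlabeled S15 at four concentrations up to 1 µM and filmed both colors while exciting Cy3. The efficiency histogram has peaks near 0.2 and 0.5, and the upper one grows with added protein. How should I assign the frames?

You can use an ordinary FRET efficiency cutoff. That approach runs into trouble in waveguides when the protein in solution carries the acceptor. Molecules stuck to the surface then add acceptor light without lowering the donor, and binding calls must explicitly require a donor drop. Both of your dyes are on the RNA, and S15 is unlabeled, so protein on the walls cannot supply that light.

I would proceed as follows:

1. Subtract the background from each channel and correct for Cy3 bleed-through into the Cy5 channel.
2. Keep wells containing one junction with both dyes active, using single-step bleaching as a guide.
3. End each trace at the first bleach and remove blinks of either dye. A dark acceptor would otherwise look like protein leaving.
4. Compute E = A/(A + D) for each remaining frame, where A and D are the corrected acceptor and donor intensities.
5. Locate the two peaks after correction and put the cutoff halfway between them. With your present values, frames above 0.35 are bound and the rest are unbound.
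6. View the assignments alongside the intensities. Closing should raise Cy5 as Cy3 falls, and opening should reverse both changes.
7. Collect the dwell times in each state, treating those cut short by bleaching or the end of the movie as incomplete. Fit the bound dwells to obtain the dissociation rate. Fit the unbound dwells at each concentration, then plot those rates against S15 concentration to obtain the association rate constant from the slope.

For simple binding, that plot should be linear and the bound lifetime should be the same throughout the titration. Also record the RNA alone in the same buffer, to see whether it ever closes without protein. Avoid converting the peak positions into distances, since the metal walls can alter dye brightness.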